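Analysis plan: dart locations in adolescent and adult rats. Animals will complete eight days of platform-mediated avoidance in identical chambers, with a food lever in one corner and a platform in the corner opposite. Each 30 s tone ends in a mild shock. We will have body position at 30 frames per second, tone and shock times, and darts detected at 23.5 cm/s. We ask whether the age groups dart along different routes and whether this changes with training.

Conclusions about routes will rest on the track surrounding each dart. The frames above threshold may hold only the fastest few centimeters of a run, leaving out its slower departure and arrival. Labeling those frames alone would undercount trips between lever and platform, and could turn an age difference in acceleration into an apparent difference in route.

1. We will merge detections less than 0.8 s apart, then calculate counts, speed and duration from these bouts.

2. We will extract positions from onset − w to offset + w, starting with w = 1 s, and plot the portions before, during and after each dart in separate colors.

3. Each dart will receive two labels, one from the bout and one from the extended track. The categories are platform, lever, both and neither. Either single-zone category may include open floor.

4. For each labeling, we will fit a multilevel multinomial model: log[P(category)/P(neither)] = age × day + rat-specific intercept and day slope. We will compare predicted probabilities, since coefficients can mislead if “neither” is rare at one age.

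5. Support for exactly one second is limited. We will check when dart-aligned speed returns to baseline, confirm the window on video, and rerun with half and double its value.

6. Since any longer window reaches more zones, we will also label equally long non-dart windows matched for rat, cue period and starting zone. Windows overlapping a shock or another dart will be flagged.

7. For tracks touching both zones, we will record which came first before describing any as movement toward safety.

We will report both analyses, with bouts showing where rats move fast and extended tracks showing where they travel. An age difference in platform-only darts that disappears after extension will not be interpreted as one group staying on the platform.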